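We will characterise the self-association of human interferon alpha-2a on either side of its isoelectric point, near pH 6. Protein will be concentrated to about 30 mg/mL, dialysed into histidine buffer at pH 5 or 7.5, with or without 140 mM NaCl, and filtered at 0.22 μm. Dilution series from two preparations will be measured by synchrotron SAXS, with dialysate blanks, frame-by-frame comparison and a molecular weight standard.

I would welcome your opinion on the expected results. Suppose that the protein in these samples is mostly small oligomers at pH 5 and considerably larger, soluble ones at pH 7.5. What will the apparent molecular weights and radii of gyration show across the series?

Your apparent sizes will reflect interactions between particles as well as their assembly. Near 30 mg/mL, excluded volume alone could lower forward scattering by roughly 20–30%, and charge repulsion without NaCl could bring the total reduction to around half. This also lowers the apparent radius of gyration. To erase a severalfold mass difference, however, repulsion would have to act much more strongly at pH 7.5 and persist on dilution. The protein is modestly charged on both sides of its isoelectric point, and your dilute and salted samples will largely remove the effect.

Histidine could also bind weakly to the protein, and it changes from mostly cationic at pH 5 to mostly neutral at 7.5. It would need to drive a severalfold change in assembly to replace pH as the explanation, which is unlikely at ordinary buffer concentrations. Dialysate subtraction handles its background, the salt comparison addresses ionic strength, and SAXS will report the oligomers present whatever stabilises them.

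You should therefore see clearly higher apparent molecular weights and radii of gyration at pH 7.5. For scale, the monomer is about 19 kDa with a radius of gyration near 1.7 nm. Dimers to tetramers would give roughly 40–80 kDa and 2–3.5 nm, while assemblies of ten or more subunits would give about 200 kDa upwards and roughly 4 nm or more.

Where association is reversible, both values should rise with concentration, though they may flatten or dip at the top of the salt-free series. NaCl should reduce that dip and may promote association. The values are averages weighted towards larger species, so compare matched concentrations and avoid assigning a single stoichiometry.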